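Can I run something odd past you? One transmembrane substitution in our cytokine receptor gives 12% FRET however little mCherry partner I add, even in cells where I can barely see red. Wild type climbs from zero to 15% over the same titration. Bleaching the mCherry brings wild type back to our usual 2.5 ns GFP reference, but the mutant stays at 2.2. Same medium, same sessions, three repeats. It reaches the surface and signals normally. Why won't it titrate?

Your mutant's GFP probably has a shorter lifetime to begin with. A substitution far from the tag can shift that baseline even when trafficking and signaling are normal. Against a 2.5 ns reference, 2.2 ns gives exactly 12% apparent FRET. Since it neither depends on mCherry nor recovers after bleaching, transfer to mCherry is unlikely to explain it.

Measure the mutant GFP fusion with no mCherry, alongside wild type, and give each variant its own donor-only dish in every session. If the mutant reads 2.2 ns, use that as its reference. Your titration then shows essentially no FRET, so the substitution may weaken association or hold the tags farther apart. Normal signaling is compatible with either, and repeating the titration with ligand would test whether it still pairs on stimulation.

As for the shorter lifetime, sequence the whole plasmid first, since a different GFP variant or stray mutation would explain it simply. If that's clean, the cause is uncertain, but the substitution may change GFP's surroundings through clustering or altered positioning at the membrane. Look for puncta and try a longer linker, with A206K if your GFP lacks it. Ordinary homo-FRET alone shouldn't shorten the lifetime, although anisotropy can use it to reveal clustering. Record the emission spectrum too, since a shift would mean revisiting your crosstalk corrections and Förster radius.

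If the donor-only mutant instead reads 2.5 ns, the partner really is involved. Check that bleaching was complete across the whole cell, then use a partner carrying nonabsorbing mCherry to separate energy transfer from an effect of binding.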